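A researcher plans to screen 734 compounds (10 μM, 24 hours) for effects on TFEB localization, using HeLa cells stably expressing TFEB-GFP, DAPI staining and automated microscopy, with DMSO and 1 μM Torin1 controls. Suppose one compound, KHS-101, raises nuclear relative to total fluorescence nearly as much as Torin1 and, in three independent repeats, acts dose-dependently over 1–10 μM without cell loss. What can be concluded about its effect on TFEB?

The signal starts as an overexpressed fusion protein, so the first question is whether it is regulated like TFEB. Excess protein could saturate phosphorylation or cytoplasmic retention by 14-3-3, but that would mainly raise nuclear signal in DMSO and narrow the assay window. A low baseline with a clear Torin1 response shows that the reporter remains under the usual mTORC1 control. The tag and expression level could shift the apparent potency, but are unlikely to create a response nearly as large as Torin1's.

Once made, the fusion can stay cytoplasmic, enter the nucleus or be degraded. Over 24 hours, cleavage might release GFP, or loss of the cytoplasmic pool might raise the ratio without any extra nuclear protein. Free GFP spreads through both compartments, though, so it would mimic strong nuclear accumulation poorly. Selective loss would have to remove most of the cytoplasmic signal and would leave obviously dimmer cells. Nothing described suggests this, and the absolute intensities in the existing images would reveal it.

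Finally, the cells must remain attached and be segmented correctly to contribute to the number. Rounding or selective loss of cells can inflate a nuclear fraction, but a repeatable, graded response approaching Torin1's without cell loss is hard to explain that way. The independent repeats also make a chance hit among 734 compounds very unlikely.

You can conclude that KHS-101 causes dose-dependent nuclear accumulation of TFEB-GFP in HeLa cells over 1–10 μM at 24 hours, and that it probably does the same to native TFEB. This does not establish direct binding, mTORC1 inhibition or increased lysosomal function, since lysosomal stress also sends TFEB to the nucleus. Staining endogenous TFEB and measuring targets such as GPNMB, CTSD and SQSTM1 are the natural next steps.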